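On a quick reading, I would blame the guide's sequence when fluorescent, non-cutting Cas9 fails to reveal a messenger RNA. But the trouble is probably quantity. One guide gene cannot keep up with strongly expressed Cas9, and the unloaded protein adds background.

Mice lacking part of a transcription factor can mislead too. They may make extra mutant protein, possibly through lost self-repression, and the surplus partly covers the defect, so the missing domain seems less important than it is. The mechanisms differ, but in both cases too much protein blurs a real contrast.

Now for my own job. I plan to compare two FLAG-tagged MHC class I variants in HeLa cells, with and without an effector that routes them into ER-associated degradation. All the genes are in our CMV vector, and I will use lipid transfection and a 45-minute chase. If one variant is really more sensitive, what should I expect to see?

My substrate corresponds to the plentiful Cas9, and the cell's ubiquitination and extraction factors to the scarce guide. As with the mice, I expect an understated difference. Both variants may look stable, and I might call both resistant. The Cas9 problem can be eased by adding guide genes, but adding effector is no equivalent, since it cannot replace those cellular factors.

CMV-driven MHC class I can persist despite binding abundant effector, probably because the disposal machinery is full. I will therefore reclone both variants under the weaker SFFV U3 promoter and test 50 to 500 ng per well of a six-well plate, keeping total DNA fixed. I want the lowest measurable level, where further reduction no longer changes the fraction remaining. After that I will adjust the effector, since too much could also erase selectivity, and include a known sensitive substrate.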